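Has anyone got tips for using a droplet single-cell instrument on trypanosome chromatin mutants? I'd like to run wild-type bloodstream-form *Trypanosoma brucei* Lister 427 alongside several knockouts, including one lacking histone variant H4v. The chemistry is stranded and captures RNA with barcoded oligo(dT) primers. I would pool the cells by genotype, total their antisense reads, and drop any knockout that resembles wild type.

Which antisense changes you see depends on how the RNA is captured. In bulk libraries from bloodstream-form Lister 427, H4v loss nearly doubles antisense only with rRNA depletion, whereas losing DNA base J gives termination-site peaks only with poly(A) selection. If your droplets behave like poly(A) selection, you would discard an affected knockout.

First make both stranded bulk library types from three cultures per genotype. Divide mutant by wild-type antisense reads per million within each type, using 5 kb windows. Keep any knockout with reproducible peaks or broad increases in either.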